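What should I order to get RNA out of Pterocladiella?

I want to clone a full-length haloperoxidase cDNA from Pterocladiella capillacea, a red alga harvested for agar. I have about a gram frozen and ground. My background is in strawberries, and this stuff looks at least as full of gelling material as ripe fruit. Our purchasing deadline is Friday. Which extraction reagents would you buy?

Best answer: Buy an ordinary plant RNA kit with guanidine lysis and silica columns. Vortex 150–200 mg of still-frozen powder into the buffer, spin out debris, add ethanol, then bind, wash and elute promptly. Fruit experience may steer you towards CTAB/LiCl or a high-polysaccharide kit, but agar alone justifies neither. CTAB mainly helps with phenolic-rich brown algae. In agar reds, its slow handling and precipitation lose RNA, and columns typically recover at least fourfold more, generally in better condition. Species coverage is thin, so check yield and integrity on three aliquots first.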